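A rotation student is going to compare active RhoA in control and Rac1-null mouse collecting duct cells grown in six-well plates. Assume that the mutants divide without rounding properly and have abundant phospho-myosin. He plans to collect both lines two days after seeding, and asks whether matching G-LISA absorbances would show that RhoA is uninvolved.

**1. Would matching absorbances settle it?**

They would not. These mutants read normal while growing asynchronously, yet their RhoA activity surpasses that of controls under RO-3306 arrest in G2.

**2. What should he add?**

Both lines need G2 wells, lysed directly after 20 hours in 2 µM RO-3306. They also need G1/S wells, blocked twice for 18 hours in 2 mM thymidine with a 9-hour break.

**3. How should he read the plate?**

He should compare mutant against control within each of the three conditions, withholding any verdict until he has the G2 pair.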